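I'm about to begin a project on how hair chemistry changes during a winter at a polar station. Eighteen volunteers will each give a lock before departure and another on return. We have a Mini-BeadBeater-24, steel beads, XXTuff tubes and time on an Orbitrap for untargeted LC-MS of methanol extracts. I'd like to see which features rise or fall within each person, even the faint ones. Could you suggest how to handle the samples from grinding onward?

Move each milled powder into a clean, tared tube and weigh it before adding any methanol. Leave the beads behind, and resist scraping or rinsing out the remainder. Extracting directly in the XXTuff tube looks economical, but it raises the background, and blank filtering can then cost you real metabolites that coincide with contaminants.

Extract in the new tube, alongside blanks that were milled and mock-transferred. The amount recovered will differ between a volunteer's two locks, so calculate intensity per milligram of transferred powder, and use those values for every before-and-after ratio.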